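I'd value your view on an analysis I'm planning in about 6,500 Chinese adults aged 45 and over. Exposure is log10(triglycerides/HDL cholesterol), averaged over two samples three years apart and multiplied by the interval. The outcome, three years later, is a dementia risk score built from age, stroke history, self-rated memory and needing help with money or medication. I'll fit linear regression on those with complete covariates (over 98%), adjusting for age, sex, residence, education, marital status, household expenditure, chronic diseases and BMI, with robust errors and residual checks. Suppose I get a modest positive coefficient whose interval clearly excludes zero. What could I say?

Let's imagine the coefficient proves misleading despite clean diagnostics, and work backwards. Could dropping incomplete records be responsible? Residual checks cannot see excluded people, but we lose fewer than about 130 of 6,500. To erase a clearly positive association, they would need a strongly opposing lipid–score relationship after adjustment. Merely being older or sicker wouldn't do it, so this is unlikely.

Next we look inside the score. Age could dominate it, but we adjust for age, which removes its linear contribution. The coefficient then reflects stroke, self-rated memory and needing help. Stroke could plausibly carry a good part of it, given its link with lipids. That would still be a real association with the score, and examining the components would show where it comes from. We should also state whether the chronic disease covariate includes stroke, since that affects what remains to be explained.

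We can therefore say that higher cumulative triglyceride/HDL burden is associated with a modestly higher dementia risk score three years later, after adjustment for the listed covariates. Complete-case analysis is reasonable here. We should report the coefficient and interval as an observational association with a risk score, without claiming causation or more diagnosed dementia.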